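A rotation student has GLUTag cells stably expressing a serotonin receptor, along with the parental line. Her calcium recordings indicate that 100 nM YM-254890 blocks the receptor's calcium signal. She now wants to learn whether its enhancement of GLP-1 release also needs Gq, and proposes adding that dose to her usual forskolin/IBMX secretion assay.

1. Why might her proposal mislead her?

Even this low dose suppresses forskolin/IBMX-evoked secretion, so falling GLP-1 could falsely suggest Gq dependence.

2. What should she change?

She should stimulate with the phorbol ester PMA at 300 nM, which YM spares, and verify that sparing in agonist-free wells from both lines.

3. Which outcome would implicate Gq?

The enhancement must be detectable under PMA and reproducibly diminish with YM. She calculates it as 100 × (release with PMA and agonist / release with PMA − 1), giving the vehicle and YM groups their own denominators.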